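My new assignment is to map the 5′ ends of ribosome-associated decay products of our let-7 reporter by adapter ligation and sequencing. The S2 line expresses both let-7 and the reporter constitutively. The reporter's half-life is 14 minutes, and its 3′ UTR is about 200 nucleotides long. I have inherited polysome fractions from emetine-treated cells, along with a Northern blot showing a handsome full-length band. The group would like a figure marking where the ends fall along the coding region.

Before mapping ends, I need material in which I can see the fragments. These fractions came from cells that were still transcribing, so they mostly contain intact reporter. Even slight breakage of that RNA during handling could be confused with scarce real intermediates, and amplification won't tell me which is which. More cells would just give me more of the same mixture.

I'll make a fresh preparation, cutting off synthesis for about one half-life so that existing transcripts start decaying without being replaced. By 2^(−t/half-life), 14 minutes leaves half the intact RNA, which I can afford. Nearly an hour would leave only about a sixteenth.

1. At 24 minutes before harvest, I'll add actinomycin D to 5 µg/mL.
2. At ten minutes before harvest, I'll add emetine to 100 µg/mL on top, preventing ribosome runoff.
3. Alongside, I'll run a seven-minute gap between drugs and an emetine-only flask. The timing hasn't been established broadly, so I need my own check.
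4. I'll lyse in hypotonic buffer with 0.2% Triton X-100 and spin the cleared extracts through 15–40% sucrose gradients.
5. I'll blot part of every fraction with separate 5′ and 3′ coding probes, looking for shortened polysomal RNA visible only with the 3′ one. Our short UTR should make it resolvable.
6. I'll take the condition with the best ratio of fragments to intact RNA and enough material, and use those fractions for ligation.

Before committing to sequencing, I want an unchanged polysome trace after actinomycin D and far fewer fragments from a let-7 site mutant. I'll also swap emetine for harringtonine, at 2 µg/mL for five minutes, to see whether the reporter moves to lighter fractions as translated RNA should.

The mapped ends ought to agree with the fragment sizes on the blot. My legend will say that the sample was deliberately enriched, so read counts represent neither steady-state abundance nor the speed of decay.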